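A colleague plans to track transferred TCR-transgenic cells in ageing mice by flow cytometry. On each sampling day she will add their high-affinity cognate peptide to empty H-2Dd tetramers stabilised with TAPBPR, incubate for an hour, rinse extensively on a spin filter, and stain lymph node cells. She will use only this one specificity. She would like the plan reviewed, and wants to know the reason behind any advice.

The detail that matters is the one-hour incubation of chaperoned H-2Dd tetramers. TAPBPR remains on them afterwards despite exhaustive rinsing, and half-maximal staining takes roughly two and a half times as much tetramer as after overnight loading. This is known from just one high-affinity peptide, so she should check hers.

The cause is unsettled. Peptide may enter the chaperoned groove slowly, or TAPBPR may leave slowly, since it also binds loaded H-2Dd. The remedy doesn't depend on which is right, because overnight loading does let the chaperone wash off.

She should incubate overnight at 4 °C with a tenfold molar excess of peptide, block with tenfold excess biotin for an hour at room temperature, and wash with 1,000 volumes of PBS on a 100 kDa filter. She should then run the retained material on SDS-PAGE beside a no-peptide control, and titrate on the transgenic cells against refolded and irrelevant-peptide tetramers.

The plan is approved with overnight loading, provided the TAPBPR band is gone and staining is specific.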